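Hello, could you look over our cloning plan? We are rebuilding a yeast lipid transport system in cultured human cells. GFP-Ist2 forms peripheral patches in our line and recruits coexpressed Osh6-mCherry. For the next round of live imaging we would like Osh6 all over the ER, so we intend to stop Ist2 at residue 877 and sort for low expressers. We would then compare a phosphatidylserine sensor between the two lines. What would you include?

Ist2 seems to localize properly only when its long disordered linker is secured at each end. In yeast, stopping at 877 tends to give misplaced, apparently aggregated protein, which a prenylation anchor rescues. Sorting dim cells may not help, and a sensor change could merely reflect less working protein. I suggest this plan.

1. Make your main construct a well-behaved human ER protein displaying Ist2 residues 704–761 toward the cytosol. Nobody should assume this untested graft works, so try several carriers, with ER-side spacers of roughly 20 and 40 residues.
2. Keep the truncation as a comparison, along with a prenylated version. Expect the latter to return to contacts.
3. Image everything beside full-length Ist2 and an ER marker. Look for the network and nuclear envelope, and redesign constructs that repeatedly give faint signal or stray dots.
4. Demonstrate that mutating the binding site removes Osh6 from the ER.
5. Read the lipid sensor last.

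Results elsewhere are mixed, and the aggregation is inferred from yeast images. Human cells might tolerate the free linker, which step 3 will tell you.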